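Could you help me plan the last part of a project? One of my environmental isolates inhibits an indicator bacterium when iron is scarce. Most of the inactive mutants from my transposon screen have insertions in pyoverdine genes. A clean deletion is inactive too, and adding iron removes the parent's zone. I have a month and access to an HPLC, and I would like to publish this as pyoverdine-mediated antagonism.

Spend the month on chemistry. Your results all show that the pathway is required, but a second inhibitor tied to that pathway would behave identically. Nobody can yet say how common that is.

1. Give priority to pure pyoverdine. Capture it from filtrate on C18, rinse with water, elute with 70% acetonitrile, dry it and confirm purity by HPLC. In your original assay, bracket the amount the isolate makes, with solvent and iron-saturated controls.

2. Measure pyoverdine in the inactive mutants whose insertions lie elsewhere, and in the parent across several low-iron media. Assay extracts on one agar. High production without inhibition argues that pyoverdine alone is inadequate.

3. Extract parent and mutant cells and supernatants with ethyl acetate, retaining the water layer. Test every reversed-phase fraction through a final hold at 100% acetonitrile.

4. Knock out other candidate pathways if time allows. Partial loss suggests several inhibitors.

Keep your claim if native amounts recreate the zone and the activity copurifies with pyoverdine. Otherwise, report the gene and low-iron requirements and leave the compound unnamed.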